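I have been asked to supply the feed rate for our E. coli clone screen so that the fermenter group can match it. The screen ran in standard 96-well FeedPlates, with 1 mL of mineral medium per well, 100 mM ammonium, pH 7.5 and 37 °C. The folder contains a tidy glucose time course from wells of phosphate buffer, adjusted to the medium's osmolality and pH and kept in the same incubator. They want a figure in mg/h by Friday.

These readings come from crystals dissolving inside silicone, and they count only what reaches the liquid still recognisable as glucose. That matters, because this matrix delivers only about half as much measurable glucose once ammonium exceeds roughly 20 mM. A reaction with ammonia is the suspected reason, though it is not settled. Our buffer had no ammonium, so if I pass on its slope, the pump will be set about twice too high.

I need a new time course in sterile screening medium. I will harvest triplicate wells at each time across the run and use weighed evaporation losses to convert concentrations to masses. Then I will fit mass = rate × time + intercept, leaving out the flattening part beyond about 13 mg. The intercept stays free because some glucose comes out in an early burst.

I expect something near 0.1 mg/h, but I will send what I measure. I also want to see near-zero residual glucose and a low oxygen transfer plateau after the batch phase before calling the cultures glucose-limited.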